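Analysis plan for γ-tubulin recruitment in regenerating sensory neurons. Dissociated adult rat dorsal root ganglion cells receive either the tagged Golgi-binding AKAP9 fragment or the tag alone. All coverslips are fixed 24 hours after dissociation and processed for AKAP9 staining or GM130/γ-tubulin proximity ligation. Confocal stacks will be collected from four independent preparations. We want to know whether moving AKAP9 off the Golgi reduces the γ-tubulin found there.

We will use the fragment as planned. Its effect on viability becomes a problem in multi-day regrowth recordings, where dying cells resemble failures to initiate and marked CRISPR knockout is preferable. Here every coverslip is fixed at 24 hours, within the period when the fragment is usable. Knockout would be a poorer fit, because depletion cannot be assumed so early and would not be specific to the Golgi.

An analyst unaware of condition will select intact, tag-positive neurons using identical criteria in both groups. We will first measure endogenous AKAP9 at the Golgi to confirm displacement. We will then count proximity ligation puncta per cell body at a fixed threshold, using single-antibody samples to assess background.

Counts will be averaged within each preparation and compared as paired fragment and control values, with the mean difference and its confidence interval reported. Paired coverslips will be fixed together because recruitment is transient. Fewer puncta with the fragment will be read as evidence that Golgi-bound AKAP9 supports γ-tubulin recruitment at this stage.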